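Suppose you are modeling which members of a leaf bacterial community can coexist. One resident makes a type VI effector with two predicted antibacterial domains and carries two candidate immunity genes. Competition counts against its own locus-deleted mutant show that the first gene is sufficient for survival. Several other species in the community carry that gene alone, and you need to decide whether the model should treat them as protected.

Your prediction depends on whether one gene suffices outside the producer's species. Kin may tolerate the other domain even without immunity, while neighbors die from it. Evidence on how often is thin, so measure before modeling. Take a secretion-competent attacker with its other antibacterial effectors removed, because they would mask this one. Deliver the full effector and each single-domain truncation into a susceptible second species carrying neither, either or both genes. If protection there requires both, your model cannot count a neighbor as safe merely because it has the first.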